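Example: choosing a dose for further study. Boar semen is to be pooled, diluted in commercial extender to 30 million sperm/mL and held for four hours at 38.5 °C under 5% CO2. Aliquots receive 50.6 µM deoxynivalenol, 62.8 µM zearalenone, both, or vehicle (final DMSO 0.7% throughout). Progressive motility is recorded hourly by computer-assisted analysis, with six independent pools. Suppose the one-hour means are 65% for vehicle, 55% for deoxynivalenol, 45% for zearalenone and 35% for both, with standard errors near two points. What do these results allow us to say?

Computer-assisted analysis counts sperm that exceed set speed and straightness thresholds. A lower progressive fraction can therefore reflect slowing, altered trajectories or death, and this readout alone does not distinguish them.

DMSO could itself lower motility, as could incubation at 38.5 °C. However, every aliquot shares both, so inactive toxins would leave all four means near 65%. To create the observed differences, the solvent would have to act unequally at the same concentration or strongly sensitise sperm to the toxins. Neither is likely at 0.7% for one hour, with vehicle motility still healthy. An untreated aliquot would measure any solvent cost but is unnecessary for these comparisons.

The combination needs more care, because additivity depends on scale. The separate losses of 10 and 20 points predict 35%, exactly as observed. Independent proportional effects predict 65 × (55/65) × (45/65), or about 38%. That three-point difference is within an interaction uncertainty of roughly three to four points, although pairing by pool may narrow it.

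The results support reduced progressive motility from each toxin at one hour, with a larger reduction from zearalenone at the concentrations tested and the largest from the mixture. The combined effect is consistent with additivity and gives no evidence of synergy. These are reasonable doses for further in vitro study, since they produce clear, partial effects with room for further decline. Ranking potency or formally testing synergy would require concentration series, and the results do not establish effects at dietary exposures.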